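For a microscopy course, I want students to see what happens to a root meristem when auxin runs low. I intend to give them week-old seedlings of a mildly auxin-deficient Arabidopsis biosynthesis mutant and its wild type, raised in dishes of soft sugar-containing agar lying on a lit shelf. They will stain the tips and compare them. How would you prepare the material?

Change how you grow it, because flat, continuously lit dishes can leave a mild mutant's roots looking almost normal. Use sucrose medium with 1% agar, and keep the plates vertical through three dark days at 22 °C and four days of continuous light. In wei8-1, this produces degenerating meristems and severely disturbed gravitropism, due at least in part to low auxin, while wild type stays healthy. A different weak mutant is worth trying but may respond less. Raise yours this way beside wei8-1 and wild type, and have students count degenerated tips after propidium iodide staining.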